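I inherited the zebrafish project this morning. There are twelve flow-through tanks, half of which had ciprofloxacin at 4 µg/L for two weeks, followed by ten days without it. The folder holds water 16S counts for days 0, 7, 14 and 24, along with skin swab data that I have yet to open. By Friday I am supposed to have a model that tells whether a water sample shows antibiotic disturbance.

Ordinarily I would call every post-dose sample disturbed, but that could fill my positives with normal-looking water. Day 7 may be too early, and a week's washout can erase the detectable shift even if skin stays altered. The swabs therefore cannot label the water.

Using training tanks, I'll compute equal-depth Bray–Curtis distances for each date. Treated water counts as disturbed only where its distance from same-day controls clearly exceeds control-to-control and baseline distances, backed by tank-level PERMANOVA. I'll mark control-like washout "no detectable disturbance" and omit unclear dates. The timing is uncertain, so I'll check all four.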